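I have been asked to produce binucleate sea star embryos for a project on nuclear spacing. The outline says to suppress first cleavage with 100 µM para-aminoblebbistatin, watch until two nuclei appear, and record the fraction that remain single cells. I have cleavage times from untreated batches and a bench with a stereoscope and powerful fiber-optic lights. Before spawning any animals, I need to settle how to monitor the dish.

The instruction to watch worries me most. I would ordinarily trust a photostable drug under a lamp, but purple urchin embryos can escape this one after 5–7 minutes of intense white light, with no change of medium. If sea stars behave similarly, I could turn my binucleate cells into ordinary two-cell embryos just by observing them.

I will therefore put the treated culture in a dark incubator and watch solvent-treated siblings instead. Urchin dosing starts about an hour before cleavage, which I will adapt to my animals. To look for nuclei, I will remove 200–300 µL, examine it quickly in dim brightfield, and never return it. My final counts will come from unexposed embryos fixed with the lights low. I cannot wait indefinitely, because nuclear cycles carry on during arrest.

I do not know whether the dose or the light response transfers to sea stars. I will first confirm arrest in darkness, then illuminate spare aliquots for different periods, including 5–7 minutes at full power. Covered aliquots at matching temperatures will help me separate light from heating.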